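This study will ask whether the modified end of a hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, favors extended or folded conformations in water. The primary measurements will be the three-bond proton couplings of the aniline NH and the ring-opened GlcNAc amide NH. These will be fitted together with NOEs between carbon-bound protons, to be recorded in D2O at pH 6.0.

Couplings will be taken from 1D spectra acquired at pH 9.4 and 5 °C, using 1 mM compound in 95% H2O/5% D2O. Conventional practice would place this sample near pH 6, since amides are expected to disappear above 9. For this molecule, however, restraints involving both NH protons are best obtained at 9.4. Before the data sets are merged, nonexchangeable chemical shifts will be compared between the two pH values. With their agreement confirmed, couplings and NOEs will enter a single fit to an ensemble of several conformers.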